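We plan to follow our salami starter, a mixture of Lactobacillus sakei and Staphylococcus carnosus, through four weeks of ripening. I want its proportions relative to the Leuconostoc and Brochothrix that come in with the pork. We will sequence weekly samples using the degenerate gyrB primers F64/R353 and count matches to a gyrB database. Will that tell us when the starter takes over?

It could make the takeover look early. These primers also amplify parE, which supplies most Leuconostoc and Brochothrix reads but only about a third from L. sakei, so discarding it flatters that starter strain. Assign against both genes, sum them per species without halving, and divide by all reads of both. Brochothrix and Leuconostoc can still read low, and summing may or may not improve accuracy, so test both calculations on a mock community of known composition. Plot your ripening curves from the sums unless they fit the mock worse.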